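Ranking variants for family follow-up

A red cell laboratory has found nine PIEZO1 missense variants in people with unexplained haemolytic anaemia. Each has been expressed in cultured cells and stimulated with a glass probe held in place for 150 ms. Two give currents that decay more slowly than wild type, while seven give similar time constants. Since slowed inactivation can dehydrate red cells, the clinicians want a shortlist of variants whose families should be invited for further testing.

The seven cannot yet be excluded. Cells relax beneath a stationary probe, probably letting channels deactivate, so even severely impaired inactivation can yield an ordinary time constant. Build the shortlist from cell-attached pressure clamp on all nine. Using 500 ms of near-saturating suction, divide peak by final current; values below matched wild type suggest a defect. Call inactivation normal only if a conditioning step also reduces the next response as much as in wild type. Experience varies among laboratories, so check for masking by running a known slow variant through both assays.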